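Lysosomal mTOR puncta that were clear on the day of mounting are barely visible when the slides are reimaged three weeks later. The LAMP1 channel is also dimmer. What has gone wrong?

The slides have most likely deteriorated in storage, since both channels dimmed. Fluorophores fade and antibodies gradually dissociate, especially in non-setting mountant, and the weaker mTOR puncta disappear first.

Check an area you never imaged. If it is bright, the first session bleached your fields. If everything is dim, image a fresh slide or fluorescent beads at the original settings to exclude a microscope change.

Use the original images and stain fresh coverslips for any further quantification. Next time, post-fix in 4% PFA for 10 minutes after the secondary washes, rinse, and mount in an antifade such as ProLong Diamond. Cure for 24 hours, store dark at 4°C, and image all conditions together within a few days.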